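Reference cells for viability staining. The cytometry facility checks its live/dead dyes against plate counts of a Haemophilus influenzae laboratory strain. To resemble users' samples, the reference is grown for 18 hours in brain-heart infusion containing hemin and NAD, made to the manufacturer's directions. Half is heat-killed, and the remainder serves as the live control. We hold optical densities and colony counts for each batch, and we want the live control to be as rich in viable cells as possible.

Colonies come only from cells that survive the night, whereas optical density also includes those that died. Ordinary broth acidifies during growth, the likely reason that a near-neutral start leaves only about a quarter of the live cells obtainable from pH 9.0.

1. Split cooled, autoclaved broth and adjust portions to pH 7.5, 8.5 and **9.0** with 1 M NaOH. Be sure to include the highest, since the organism grows well there and it is the likeliest winner.
2. Pass each through a 0.22 µm filter, because titration can contaminate it.
3. Supply hemin at 10 µg/ml and NAD at 2 µg/ml only when ready to inoculate, as NAD decays in alkali. Add no ornithine, which can make cultures fatally alkaline.
4. Inoculate equally and shake at 37 °C in 5% CO₂. Keep the atmosphere consistent, because it affects pH.
5. Plate at 18 hours on three occasions and select the highest viable count, since the best start may vary by strain.
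6. Wash cells into staining buffer and recheck dye performance, because growth pH may alter staining.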